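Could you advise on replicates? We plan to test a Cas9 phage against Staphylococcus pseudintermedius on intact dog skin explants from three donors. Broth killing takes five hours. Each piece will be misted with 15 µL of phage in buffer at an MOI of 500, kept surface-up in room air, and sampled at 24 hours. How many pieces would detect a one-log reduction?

Your calculation assumes that a slow process can finish after a brief wetting. A payload that cells must express works only while they remain able to express it. If your mist evaporates long before five hours, the effect may be near zero, and extra replicates would just make a misleading negative more convincing.

Against S. aureus on mouse skin, liquid dries within about 15 minutes and can leave no measurable killing at that MOI, probably because the cells need moisture long after adsorption. Your species is untested, so settle the vehicle before the sample size.

Pilot targeting and non-targeting phage, each in buffer and in hydrogel, on skin from every donor, spreading all doses alike. Start with one part stock to four parts antimicrobial-free gel, check that phage and bacteria tolerate it, and make sure it stays wet for five hours. If killing appears in gel, use gel for the main experiment, and calculate replicates from the spread of log₁₀ CFU in those groups.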